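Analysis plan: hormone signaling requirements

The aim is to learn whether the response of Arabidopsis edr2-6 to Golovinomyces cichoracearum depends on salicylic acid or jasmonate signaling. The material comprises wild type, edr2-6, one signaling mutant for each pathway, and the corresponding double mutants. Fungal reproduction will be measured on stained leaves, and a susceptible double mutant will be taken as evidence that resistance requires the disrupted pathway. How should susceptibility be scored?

The customary day-five count of isolated colonies can make edr2-6 itself look susceptible, probably because its lesions form later. Retained and lost resistance could then look alike.

We will instead inoculate all genotypes together with about 100 conidia/mm² and count mature conidiophores per leaf area on day seven, including necrotic and empty fields. Under these conditions, which are starting points for the other genotypes, edr2-6 carries about 20% of the wild-type number. We will call a double mutant susceptible when it supports abundant sporulation while neighboring edr2-6 shows resistance.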